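In a human two-hybrid interaction map, a predictor can rank among the best in cross-validation and yield many confirmed hits while proposing almost no new partners. Nearly its whole top list can be self-pairs (homodimers), the diagonal of the score matrix. The usual approach of ranking all pairs together hides this, and retesting does not correct it, because many self-pairs confirm. If you want partners, your best bet is to count self-pairs and mask them before choosing a model or experiments.

The likely reason for the high scores is that self-pairs in this map are positive roughly forty times as often as other pairs. However, predictors also differ in algorithm and inputs, so their ranking is not a like-for-like test of scoring the diagonal. Such a model may have real skill at picking self-interactors, and may have good partners further down its list.

The extreme case is known for one neural network, cGAN1, on the HuRI map. Most network-based predictors tend to ignore self-pairs, but check yours, whatever the method, species or assay. The usual approach remains right when self-pairs are excluded throughout, and top-list precision needs little correction when every list contains few.

Anyone whose candidates include self-pairs should count them in each model's top list. If they are common, rescore without the diagonal and credit a model with better partner finding only if its lead survives.

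1. Compute both base rates. With N proteins, S self-interactions and E other interactions, these are S/N and E/[N(N−1)/2].

2. Remove self-pairs and training pairs from every model's candidates, and remove self-interactions from the held-out positives. Take a new top list, then recompute precision and the area under the precision-recall curve.

3. Score self-pair predictions separately, against random self-pairs and self-pairs ranked by degree (the number of training interactions). In this human map, self-interacting proteins average about three times as many interactions as others.

4. Inspect the remaining predictions for concentration in hubs or a few protein families, and compare them with a baseline that multiplies the two proteins' degrees.

5. Choose pairs to assay from the masked list. This is the first thing to try for finding more partners, although the yield may be low or high. Run known positive and random reference pairs alongside.

6. Report positives/(positives + negatives) for each pair type, with counts and confidence intervals, listing failed tests and autoactivators separately. Confirmed self-pairs do not validate partner finding.

By default, compare models separately on and off the diagonal, and choose partner experiments from the off-diagonal ranking.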